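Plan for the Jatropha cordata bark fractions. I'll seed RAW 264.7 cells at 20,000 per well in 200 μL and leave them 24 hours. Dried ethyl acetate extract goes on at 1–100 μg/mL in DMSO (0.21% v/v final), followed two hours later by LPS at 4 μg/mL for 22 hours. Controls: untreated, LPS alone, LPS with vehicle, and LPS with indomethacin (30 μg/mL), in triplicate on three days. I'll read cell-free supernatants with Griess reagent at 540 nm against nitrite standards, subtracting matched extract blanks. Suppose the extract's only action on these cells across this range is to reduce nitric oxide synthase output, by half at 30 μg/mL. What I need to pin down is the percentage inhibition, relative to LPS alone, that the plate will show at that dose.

Let's follow what goes into the well and ask what else could lower the signal. Dead macrophages make no nitrite, but we have stipulated that the extract only reduces synthase output, and drying removes the ethyl acetate. That leaves DMSO as a possible killer, and 0.21% is well below the roughly 1% or more at which these cells usually begin to suffer.

DMSO can also dampen inflammatory signalling without killing, and our LPS-alone reference lacks it. At this concentration we would expect a small effect. Even a 10% vehicle reduction would leave 0.9 × 0.5 of the signal, giving 55% inhibition, and our LPS-plus-vehicle wells measure that contribution directly.

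At the reading step, bark pigments may absorb at 540 nm, but matched blanks remove that. Those blanks wouldn't reveal phenolics consuming nitrite in the acidic Griess reagent. However, 30 μg/mL of extract supplies at most roughly tens of micromolar phenolics, competing with millimolar sulfanilamide, so a large loss is unlikely. Stimulated wells should accumulate roughly tens of micromolar nitrite, within the linear range, so halving production should halve the reading. A micromolar or two of medium background would shift it only a few points if left unsubtracted.

We should therefore see about 50% inhibition at 30 μg/mL relative to LPS alone, perhaps a few points higher if the vehicle contributes. The comparison with LPS plus vehicle will give the extract's own share.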